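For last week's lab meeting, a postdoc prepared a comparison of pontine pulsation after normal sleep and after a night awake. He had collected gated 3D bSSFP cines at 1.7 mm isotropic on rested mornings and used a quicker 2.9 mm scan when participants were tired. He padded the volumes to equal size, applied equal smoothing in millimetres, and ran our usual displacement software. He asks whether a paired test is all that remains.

The detail that stands out is that voxel size changes along with sleep condition. Assuming the software uses phase-based optical flow, the tired scans lie well past the approximate 1.8 mm limit above which displacement can be overestimated. His padding and smoothing are sensible, but the inflation can persist through both, and pairing cannot cancel a bias attached to one condition.

Nor can he argue that larger voxels make any increase conservative. The calculation starts from image intensities, and where the pons shares voxels with surrounding fluid, changing fluid signal may be mistaken for tissue motion. That account has not been verified, and the effect is known only qualitatively, so dividing by the ratio of voxel sizes would be unjustified.

He should repeat the sleep-deprived sessions at 1.7 mm with processing unchanged, noting heart rate and checking the raw movies for flicker. To judge the existing data, he can run both protocols twice on a rested participant. A protocol gap larger than the rescan gap would point to an acquisition effect that needs no sleep loss.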